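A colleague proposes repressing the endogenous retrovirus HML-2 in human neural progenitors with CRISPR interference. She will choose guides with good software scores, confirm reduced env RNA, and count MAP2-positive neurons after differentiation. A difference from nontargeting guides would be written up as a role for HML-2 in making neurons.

The plan never looks at other families. In THP1 cells, an HML-2 shRNA pool lowers several that sequence matching does not flag. CRISPR interference in progenitors might behave differently, but guide scores cannot settle that.

She should quantify around five other expressed families, including distant ones, before and during differentiation, with three biological replicates per guide and control and primers that cannot amplify HML-2. If any decline, HML-2 cannot take sole credit. I recommend approving the plan once this RT-qPCR panel is added.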